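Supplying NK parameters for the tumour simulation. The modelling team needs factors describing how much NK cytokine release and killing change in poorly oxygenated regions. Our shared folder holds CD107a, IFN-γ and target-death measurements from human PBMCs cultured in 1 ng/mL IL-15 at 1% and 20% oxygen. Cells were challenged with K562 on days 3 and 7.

Taking the latest flow values would make simulated hypoxia boost IFN-γ and spare killing. By day 7, degranulation equalizes and IFN-γ reverses, apparently because dividing controls lose output.

1. Estimate cytokine suppression from day 3 whole PBMCs, because later harvests and NK enrichment obscure it.
2. Divide each donor's background-subtracted response at 1% by that at 20%. Supply both values, since controls drift.
3. Derive killing from target death, which stays reduced on day 7 despite normal CD107a.
4. Check both days in our data, because evidence for this pattern is limited.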